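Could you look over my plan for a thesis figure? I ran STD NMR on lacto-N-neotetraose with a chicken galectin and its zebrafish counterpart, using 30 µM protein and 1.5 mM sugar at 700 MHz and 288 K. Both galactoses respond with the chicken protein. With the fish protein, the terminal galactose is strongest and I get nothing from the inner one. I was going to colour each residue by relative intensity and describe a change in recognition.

Hold that conclusion until you know whether the inner galactose is still visible in the fish sample's off-resonance spectrum. A residue stacked against an aromatic side chain can shift so much on binding that exchange smears out its signals, even with fifty sugars per protein. It then gives no STD, and the terminal residue inherits 100%.

Run the sugar alone in your buffer at 700 MHz and 288 K. Superimpose this on both mixtures' unfiltered off-resonance spectra, checking every assigned signal's width and height. Anything broad beforehand remains undetermined.

If the inner galactose collapses only with protein, count it as probably involved and its STD as unmeasurable. Drop the fish percentages altogether. Use one symbol for broadening and another for clear STD, and say that both galactoses probably participate, perhaps in alternative registers. Compare the proteins qualitatively. Exchange would still be an inference, so add lactose as a competitor and look for sharpening.

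If neither protein causes marked selective broadening, calculate (I_off − I_on)/I_off, normalize within each dataset and compare. A sharp inner galactose without STD then warrants "no contact detected."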